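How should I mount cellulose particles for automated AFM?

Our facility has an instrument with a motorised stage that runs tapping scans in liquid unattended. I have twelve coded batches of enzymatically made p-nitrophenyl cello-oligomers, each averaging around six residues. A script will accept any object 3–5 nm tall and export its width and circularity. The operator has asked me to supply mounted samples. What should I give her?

Your script accepts objects by height alone, and height barely reveals this material's main imaging problem. Graphite yields soft, circular, poorly tracked features, while mica yields stiff sheets. Both would pass your filter, so circularity could end up describing the support's influence.

Give her all twelve on freshly cleaved, unmodified mica. Apply 60 µL of suspension (4 mg/mL in water) per square centimetre and allow 16 hours of air-drying at room temperature. Follow with a deionised water rinse and a gentle puff of carbon dioxide. Add a hydrophobic rim, let it set, and rehydrate under 220 µL of 50 mM sodium acetate, pH 5.0.

Request minimal force and a probe near 0.25 N/m with a 5 nm tip. Have the script reject overlapping sheets, trace–retrace mismatches and outlines that change on repeat scans. If crowding forces a lower loading, change it for all twelve.

This advice rests on limited, qualitative evidence, so inspect one batch manually first. Your numbers will describe mica-bound particles after drying and rewetting.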